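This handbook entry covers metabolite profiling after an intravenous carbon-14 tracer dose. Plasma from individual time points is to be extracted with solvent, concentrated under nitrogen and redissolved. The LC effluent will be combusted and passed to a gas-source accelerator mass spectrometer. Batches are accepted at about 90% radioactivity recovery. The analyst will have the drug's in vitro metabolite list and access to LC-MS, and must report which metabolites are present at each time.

1. Freeze an untouched aliquot at every time point. With ribociclib, fresh plasma can reveal an unstable hydroxylated metabolite that the radioprofile lacks entirely. Allow for this with other drugs.

2. Check the profile against the in vitro list, even when the batch passes. Recovery measures label, and the remaining tenth can conceal a whole metabolite.

3. For each absentee, divide plasma spiked with a microsomal incubate containing it between one cold precipitation without evaporation and the routine preparation. Run replicates on the same LC-MS, so that only the preparation differs.

4. Compare the metabolite and any suspected product, each relative to parent. A drop with the routine preparation demonstrates loss. Treat conversion as indicated only if the product rises correspondingly.

5. Try LC-MS of newly thawed aliquots first, with the cold precipitation if it retains the compound. Record a detection as circulating but unquantified, since amounts need calibration and stability controls.

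6. Report "below the detection limit" only after demonstrating survival through storage and preparation and excluding coelution. Otherwise, enter "not detected in processed extracts."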